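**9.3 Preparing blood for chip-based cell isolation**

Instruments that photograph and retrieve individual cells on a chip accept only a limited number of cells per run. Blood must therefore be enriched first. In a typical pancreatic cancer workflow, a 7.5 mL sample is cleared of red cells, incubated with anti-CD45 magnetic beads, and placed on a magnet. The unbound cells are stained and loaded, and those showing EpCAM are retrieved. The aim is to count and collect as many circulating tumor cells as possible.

The magnet can remove tumor cells before the camera sees them. A variable and sometimes large share carry CD45, for which leukocyte vesicles are one known source. Switching to lineage beads leaves a similar risk, because tumor cells may also bear CD3, CD14 or, in pancreatic cancer, CD16. When recovery matters, no fraction should be discarded on a leukocyte marker alone.

**Procedure**

1. Stain fresh, undepleted cells for EpCAM, viability, DNA and CD45. In one further channel, pool CD3, CD14, CD16, CD19, CD20 and CD56, excluding markers native to the tumor.
2. Replace the beads with a permissive flow presort for live, nucleated, EpCAM-positive singlets. Include small cells, and derive the EpCAM threshold from fully stained donor blood and fluorescence-minus-one controls.
3. On the chip, assign lineage-negative cells to class A if they lack CD45 and class B if they carry it. Retain both.
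4. Assign lineage-positive cells to class C and retrieve them separately.
5. Review images of B and C for leukocytes and tumor-leukocyte pairs. Where feasible, confirm that each class shows copy-number alterations against the patient's white cells. Retrieve extras, because sequencing often fails.
6. Calculate cells per mL as (A + B + verified C) / blood volume, and state each class individually. Never estimate B or C from A, since the proportions differ among patients.

**Controls**

Carry 7.5 mL of healthy blood through the whole procedure to obtain a background for each class. Standard spiked lines lack CD45 and cannot reveal losses caused by it. Include cells cultured with leukocytes across a permeable insert for about 16 hours and shown to be CD45-positive and lineage-negative.

**Limitations**

Few cells of classes B and C have been confirmed genomically, so purity and the gain in yield must be established locally. The procedure overlooks clusters and EpCAM-negative cells. Only class A meets the conventional definition, and prognostic thresholds built on that definition cannot be applied to the sum.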